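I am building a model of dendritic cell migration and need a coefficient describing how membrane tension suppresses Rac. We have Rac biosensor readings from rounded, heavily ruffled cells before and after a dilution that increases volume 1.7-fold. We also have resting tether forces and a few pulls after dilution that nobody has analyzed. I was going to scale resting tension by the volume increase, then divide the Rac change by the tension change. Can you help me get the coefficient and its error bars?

Establish the denominator first, because it may be close to zero. Your cells need an area ratio of 1.7^(2/3), or about 1.4. Ruffles may provide that without sustained extra tension, so scaling tension by volume could build a nonexistent stimulus into your model.

Analyze the existing pulls, then add before-and-after pairs on individual cells, timed to match the Rac readings, with an isotonic exchange as a control. At constant bending rigidity, calculate the apparent tension change as ΔT = T₀[(F_after/F_before)² − 1], where T₀ is resting tension and F is tether force. Bootstrap over cells for a confidence interval.

If that interval includes zero, these data cannot give a bounded coefficient. Rac could be responding to curvature, shape or cytoplasmic dilution. Find a stronger dilution that measurably raises force in intact cells, and fit Rac against measured tension, carrying through the errors in both. Cross-check the slope with another deformation, such as confinement.

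The evidence for flat tension comes from neutrophil-like cells and is not consistent across laboratories, so let your own dendritic cell measurements decide.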